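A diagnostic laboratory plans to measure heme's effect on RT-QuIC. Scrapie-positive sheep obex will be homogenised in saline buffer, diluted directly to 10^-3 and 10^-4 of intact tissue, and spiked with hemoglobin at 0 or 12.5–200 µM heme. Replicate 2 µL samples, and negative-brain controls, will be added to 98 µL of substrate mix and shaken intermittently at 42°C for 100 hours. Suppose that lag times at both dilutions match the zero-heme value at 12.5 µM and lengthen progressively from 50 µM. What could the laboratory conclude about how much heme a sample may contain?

The first consideration is whether the brain adds appreciable heme of its own. Blood contains roughly 8 mM heme, so tissue holding a few percent blood contains roughly 100 to 300 µM. Dilution to 10^-3 leaves about 0.1 to 0.3 µM, and 10^-4 leaves a tenth of that. This is at most a few percent of the smallest spike, too little to shift the doses or plausibly inhibit the controls. The matching pattern at both dilutions supports this.

The other consideration is where the concentration applies. Adding 2 µL to 98 µL dilutes each sample fiftyfold, so 12.5 and 50 µM become 0.25 and 1 µM in the well. Confusing these would misstate the tolerance fiftyfold.

The laboratory can conclude that up to 12.5 µM heme, as hemoglobin in the diluted sample being loaded, causes no detectable delay under these conditions. That corresponds to roughly 0.15% whole blood. Inhibition begins somewhere above 12.5 µM and is evident by 50 µM, making 12.5 µM a sensible working limit for obex at these dilutions and this loading volume. Higher levels delay amplification, but do not necessarily turn a positive sample negative within 100 hours.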